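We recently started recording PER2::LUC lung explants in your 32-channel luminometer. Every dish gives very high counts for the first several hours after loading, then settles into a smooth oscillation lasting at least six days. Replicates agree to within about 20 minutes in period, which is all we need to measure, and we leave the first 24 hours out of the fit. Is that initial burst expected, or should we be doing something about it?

Yes, the initial burst is expected, and you don't need to change anything. Dissection, fresh medium and the temperature change acutely induce PER2, and dishes exposed to room light can add a brief afterglow. Dropping the first 24 hours is standard, and six days of smooth cycling with replicates within 20 minutes is a good result.

Just trim that first day before detrending, so the burst can't distort a moving-average baseline, and use the same fitting window for all the groups you compare.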